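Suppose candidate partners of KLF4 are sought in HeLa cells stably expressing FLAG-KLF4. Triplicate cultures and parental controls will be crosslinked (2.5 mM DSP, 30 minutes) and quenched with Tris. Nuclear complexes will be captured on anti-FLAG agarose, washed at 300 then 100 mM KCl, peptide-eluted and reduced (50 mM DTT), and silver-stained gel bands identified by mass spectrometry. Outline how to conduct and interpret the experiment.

Your parental cells share the crosslinker, resin, washes and elution with the tagged cells, so the main question is whether their background really matches. Anti-FLAG resin captures some endogenous proteins, notably PRMT5 and MEP50, but it should do so in both preparations. KLF4 expression could alter their abundance, although turning an absent band into a strong one would take a large change, which you can check in the inputs. The comparison should hold provided you analyse matching control slices even where they look blank.

The tagged cells also contain extra KLF4, which could recruit a partner that native levels would not, and the parental control cannot cancel that. This would matter greatly if you were claiming physiological interactions, but you are collecting candidates, and nothing here suggests that such artefacts would dominate. Compare tagged and endogenous KLF4 by immunoblot and favour a modestly expressing line.

Finally, only the bait brings down KLF4-bound DNA and its neighbouring proteins. DSP spans just 12 Å or so, so nuclease treatment should remove most long-range bridging while preserving close associations.

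I would go ahead. Crosslink washed cells in amine-free buffer such as PBS, quench with Tris, and prepare nuclease-treated nuclear extracts without reducing agent so that the DSP stays intact. Load equal protein onto equal resin, confirm bait recovery, wash at 300 then 100 mM KCl, and elute with FLAG peptide. Add DTT only after removing the beads, use a silver stain compatible with mass spectrometry, and excise the same positions from both lanes. Expect KLF4 and a set of enriched proteins above a shared background. Those consistently enriched across the three cultures are candidate direct or indirect partners, while those recovered similarly from parental cells are background. Confirm your best candidates by immunoprecipitating endogenous KLF4 without the FLAG antibody.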